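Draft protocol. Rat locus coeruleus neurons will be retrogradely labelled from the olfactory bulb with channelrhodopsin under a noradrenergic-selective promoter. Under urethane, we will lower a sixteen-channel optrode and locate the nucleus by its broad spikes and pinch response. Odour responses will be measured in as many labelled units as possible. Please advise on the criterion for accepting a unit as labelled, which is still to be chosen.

Comments. That criterion will eliminate candidates before anything else is learned about them. If it is modelled on the clearest positives, marginal ones will never get a hearing. Microbiologists who sort bacteria by sugar binding lose real binders this way, by excluding species too rare to detect before sorting.

A short-latency requirement would do likewise to neurons with small photocurrents, which reach threshold late. It may sacrifice a third to a half of your light-excited units. Since labelled cells here seem to suppress their neighbours, accept units excited only by long pulses. Agreement between laboratories is incomplete, so include the validation below.

1. After two minutes of baseline, pilot ten to twenty 1 s blue pulses at about 20 mW, 15–20 s apart.
2. Tag units whose firing consistently exceeds that in the preceding second (paired permutation test, p < 0.01) and whose evoked and spontaneous waveforms match.
3. Describe latency and jitter using 5, 20, 100 and 200 ms pulses, without withdrawing any tags.
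4. Check that expression is restricted to dopamine β-hydroxylase-positive cells, run opsin-free controls, and collision-test a sample of slow responders.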